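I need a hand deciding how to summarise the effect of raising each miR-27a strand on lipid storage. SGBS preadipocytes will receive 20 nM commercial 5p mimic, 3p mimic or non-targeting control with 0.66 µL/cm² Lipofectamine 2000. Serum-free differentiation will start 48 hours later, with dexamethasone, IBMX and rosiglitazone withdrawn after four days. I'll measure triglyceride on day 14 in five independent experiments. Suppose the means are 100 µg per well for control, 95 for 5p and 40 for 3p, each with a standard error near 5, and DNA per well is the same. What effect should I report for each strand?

Report that the 3p mimic reduced triglyceride by about 60%, while the 5p mimic had no detectable effect, with an estimated reduction of 5%.

Treating the groups as independent, each difference from control has a standard error of about 7 µg per well. The 3p effect is therefore a fall of 60 µg, with a rough 95% confidence interval of 44 to 76 µg. The 5p effect is a fall of 5 µg, with an interval running from a 21 µg fall to an 11 µg rise, so a modest effect remains possible. For the final analysis, include experiment as a blocking factor and use Dunnett's comparisons with control.

Could either mimic be acting through the opposite strand? Commercial mimics are generally designed to favour loading of the intended strand, and they bypass the precursor that yields both. Your results also argue against it. If the 3p mimic worked by raising 5p, supplying 5p directly should have lowered triglyceride substantially, and it did not. Conversely, any 3p activity generated by the 5p mimic must be slight, given how close that group is to control. The attribution stands.

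Equal DNA indicates that the reduction reflects less lipid per cell, with no net difference in cell number. You could write: "Transfection of miR-27a-3p mimic before differentiation reduced day 14 triglyceride accumulation by 60%, whereas miR-27a-5p mimic produced no significant change (n = 5)."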